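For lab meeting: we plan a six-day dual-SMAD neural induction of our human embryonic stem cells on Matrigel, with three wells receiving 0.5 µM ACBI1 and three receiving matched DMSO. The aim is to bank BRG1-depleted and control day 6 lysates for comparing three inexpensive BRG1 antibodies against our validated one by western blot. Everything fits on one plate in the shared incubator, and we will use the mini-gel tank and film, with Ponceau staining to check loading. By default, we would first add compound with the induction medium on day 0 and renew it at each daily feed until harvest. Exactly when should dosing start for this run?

What I need from this plate is two sets of day 6 lysates with plenty of protein, differing clearly in BRG1 and as little as possible otherwise. I am not testing what BRG1 does during induction, so exposure only has to last long enough to remove it. ACBI1 is a degrader, and as I recall it clears most of its target within hours at this sort of concentration. A day should be ample.

What would starting on day 0 cost? Daily renewal should maintain depletion, and matched DMSO covers the solvent. But BRG1 supports stem cell proliferation and neural differentiation, and ACBI1 also removes BRM and PBRM1. After six days I could have thin or detached cultures, or surviving cells of a different identity from the controls. I can't say how severe the loss would be in our line, but a changed cell state seems likely. Ponceau would let me match loading, yet it couldn't recover lost material or tell me that an off-target band had vanished because the cells had changed fate. That could make a poor antibody look specific.

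Dosing late largely avoids this, because all six wells share five days of normal induction. Its main risk is incomplete depletion, since I am relying on remembered kinetics from other cell types. The validated antibody is already in the comparison and will show that directly. Loss of BRM means that these lysates cannot exclude cross-reaction with that paralog, but this limit applies to either schedule.

Six days of exposure carries a real risk of scant or poorly matched lysate and offers no benefit for this purpose. I'll start 0.5 µM ACBI1 and matched DMSO at the day 5 feed, 24 hours before the day 6 harvest.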